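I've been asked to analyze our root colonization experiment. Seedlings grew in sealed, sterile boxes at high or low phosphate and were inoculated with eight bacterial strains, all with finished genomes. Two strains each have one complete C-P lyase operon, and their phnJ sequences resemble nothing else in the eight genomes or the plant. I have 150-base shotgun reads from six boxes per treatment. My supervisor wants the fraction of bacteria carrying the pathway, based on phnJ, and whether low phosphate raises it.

Can one gene answer this? In an open community I would hesitate. A short translated read from some unknown organism can resemble PhnJ while encoding something else, and enough of those reads can swamp a rare pathway or reverse its apparent trend. There I would count several required subunits and compare their abundances, lineages and trends.

These boxes, though, contain a known set of genomes, and nothing else in them resembles phnJ. There is no pool of unidentified proteins to supply false hits. Both copies also belong to complete operons, so a phnJ read stands for a carrier. Counting further subunits would just measure the same two strains again. I'll use phnJ as requested.

First, I'll trim adapters and poor-quality bases, then map the reads as nucleotides to the eight bacterial genomes and the plant genome together. Plant reads, including those from organelles, get set aside because the question concerns bacteria.

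Second, I'll divide the hits on each phnJ copy by its length and add the two values. Each carrier has one copy, so no further adjustment is needed.

Third, I'll take several universal single-copy genes. For each, I'll sum hits divided by length over all eight strains, and then average those sums to represent the whole bacterial population.

Fourth, I'll divide the phnJ value by that average to get the carrier fraction for each box. I'll keep the raw counts beside it, since root samples can yield few bacterial reads and small counts are imprecise.

Finally, I'll compare the treatments with boxes as the replicates, plot all twelve values, and give the difference with a confidence interval. I'll describe the result as the share of bacteria encoding C-P lyase, because DNA counts cannot tell me whether they were using it.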